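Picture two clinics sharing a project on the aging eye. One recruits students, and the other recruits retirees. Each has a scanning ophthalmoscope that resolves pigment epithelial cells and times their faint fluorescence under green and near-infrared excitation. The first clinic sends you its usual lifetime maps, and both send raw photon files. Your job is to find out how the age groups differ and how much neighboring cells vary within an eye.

You might keep the students' pixel-kernel maps and fit the retirees cell by cell. That could manufacture an age effect. In dim retinal recordings, pooling a cell's photons gives longer mean lifetimes, the same direction as aging. One untested explanation is that a sparse histogram has too few late photons to reveal the slow tail. Both fits can have reduced chi-squared near one, so that won't warn you. Put everyone through the same steps.

First, segment the clearest channel, smoothing only the image you use for outlines. Second, align the dimmer channels by vessels and fluorescence patterns, and reuse the mask. Third, discard incomplete cells and one-pixel borders, and add up each cell's raw histograms. Fourth, where you have at least 300 photons, fit two exponentials by maximum likelihood. Your mean is a₁τ₁ + a₂τ₂, with the amplitudes summing to one.

Fifth, turn each histogram h(t) into a phasor: g = Σh(t)cos(ωt)/Σh(t), and s is the same with sine. Omega is 2π times the laser repetition rate. Sixth, use those coordinates to compare cells. They repeat very well, whereas mean lifetime repeats moderately and separate components repeat badly, even after pooling. Save components for image averages.

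Now, how big is your offset? The evidence is limited and other labs have had mixed results, so run both methods on the same files at each clinic and report paired differences. Counts can matter, so randomly thin the cell histograms to kernel levels. The mean should drop if our explanation is right. The estimator can matter too, so try a Bayesian fit.

Finally, check repeatability across forward and backward scans and repeat visits. Shifting the mask one pixel should preserve cell values, while rotating it ninety degrees should ruin agreement. And base your sample size on variation between people, however many cells you have.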